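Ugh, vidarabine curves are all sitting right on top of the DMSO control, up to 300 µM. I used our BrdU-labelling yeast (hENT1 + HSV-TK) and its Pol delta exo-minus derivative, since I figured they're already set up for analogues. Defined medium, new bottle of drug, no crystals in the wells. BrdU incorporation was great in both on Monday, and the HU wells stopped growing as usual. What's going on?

My best bet is that your strains can't phosphorylate vidarabine well enough. BrdU is a thymidine analogue, which suits HSV-TK, whereas vidarabine (araA) is an adenosine analogue. It should get in, but yeast has no native deoxynucleoside kinase, and its adenosine kinase, Ado1, doesn't give useful sensitivity. Without the triphosphate, losing proofreading makes no difference. HU needs no activation, so neither control tests this step.

I'd work through the possibilities in this order:

1. The kinases are missing. Express human adenosine kinase (ADK) and deoxycytidine kinase (dCK) together in both strains, and compare with empty vector. ADK probably does most of the work, since dCK handles vidarabine poorly. Use cytarabine as the positive control for dCK activity, and blot for both kinases, since unequal expression can mimic a proofreading phenotype. hENT1 and HSV-TK aren't required, but keep them for labelling.

2. The drug is being deaminated to the much weaker ara-hypoxanthine. This is a major problem in mammalian cells, but less certain in yeast. If the kinases don't help, try a few wells with pentostatin, starting around 1 to 10 µM, alongside pentostatin alone.

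3. The drug is activated, but too weakly to slow growth. Look for large-budded cells, S phase accumulation or Rad53 phosphorylation after two to three hours at 300 µM. If you see a response, use a smaller inoculum or a sensitised background such as a rad52 deletion, checking that it is viable with your polymerase allele.

For the next plate, run both strains with and without the kinase pair against twofold dilutions of vidarabine from 300 µM and cytarabine from about 1 mM. Go down to about 1 µM, since the mutant may become very sensitive. Omit thiamine, which may reduce uptake, and also adenine, uracil and leucine where your markers allow. Start log-phase cells at an OD600 of about 0.01 to 0.02, maintain plasmid selection, and match DMSO at 1% or less.

If vidarabine stays flat, measuring araATP by LC-MS will separate failed accumulation from tolerance. If you simply need an arabinoside to test proofreading, cytarabine with dCK added to your current strains should do.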